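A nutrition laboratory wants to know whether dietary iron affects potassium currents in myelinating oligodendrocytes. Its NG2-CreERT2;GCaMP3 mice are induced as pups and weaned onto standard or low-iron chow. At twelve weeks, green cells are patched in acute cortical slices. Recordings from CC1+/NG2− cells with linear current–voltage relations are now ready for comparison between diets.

A stage's share of recordings is roughly proportional to its labeled abundance multiplied by its chance of being seen. Age raises the abundance of myelinating cells, but declining GCaMP3 fluorescence makes their visibility small. Filtering for linearity and CC1 cannot compensate, because premyelinating cells pass too.

It follows that this comparison probably concerns differentiating cells lacking myelin basic protein (MBP). Report it that way unless filled processes connect to MBP+ sheaths. Visibility by stage is known only qualitatively, so compare native and anti-GFP-amplified labeling under each diet.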